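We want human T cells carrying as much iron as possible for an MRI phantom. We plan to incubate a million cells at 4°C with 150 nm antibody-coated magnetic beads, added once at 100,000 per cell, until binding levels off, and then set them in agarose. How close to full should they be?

Your endpoint is the moment when uptake from one batch stops. That can mean that the receiver is full, or that the usable part of the batch is gone, which a total count won't reveal. Here a minority of beads probably does most of the binding and runs out first, so your phantom would be needlessly faint.

Expect only about half of capacity from one incubation, even with some 95% of the beads still free. To go higher, replace the suspension. Incubate in 100 µL of cold PBS with BSA for 30 minutes, pellet at 300 × g for 10 minutes, discard the supernatant and add the same dose of fresh beads. Plan on three rounds, measure iron in twice-washed parallel samples, and embed the cells once another round adds nothing.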